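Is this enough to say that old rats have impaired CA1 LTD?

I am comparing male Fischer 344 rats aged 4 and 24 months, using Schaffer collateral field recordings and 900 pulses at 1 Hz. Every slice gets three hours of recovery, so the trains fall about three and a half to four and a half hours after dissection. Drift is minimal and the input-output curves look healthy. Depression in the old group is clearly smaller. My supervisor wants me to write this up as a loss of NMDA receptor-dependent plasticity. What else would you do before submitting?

Repeat the comparison with the train starting 5–7 hours after dissection. Slices acquire their full LTD gradually, and old ones lag. Around hour four you can expect half the adult response or less, yet around hour six there may be little difference. Equal recovery and healthy responses cannot separate a slow start from lost capacity.

Here is the procedure. Treat dissection as zero and incubate for five hours or more at 28–30°C. Use carbogenated ACSF made with 124 mM NaCl, 3.5 mM KCl, 2.5 mM CaCl₂, 1.5 mM MgSO₄, 26.2 mM NaHCO₃, 1.2 mM NaH₂PO₄ and 11 mM glucose. The calcium-to-magnesium ratio should exceed 1.5, because at 1 you get weak LTD, and only very late.

Record submerged in the same ACSF at 25–28°C, with a minimum of 10 minutes to stabilize and another 10 of baseline before the train. One rig handles roughly two slices within the window. Distribute the slots evenly across ages, as whichever group runs later gains an advantage. Your readout is 100 × (1 − post-train slope / baseline slope), taking the post-train value at 30–40 minutes.

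Before committing the cohort, pilot a range of delays and graph LTD against delay for each age. You want a stretch where neither group is still rising. Only one lab's data support these hours, and warmer baths or higher calcium could shift them. Fit age, time and their interaction, nesting slices within rats, instead of pooling the day's recordings. Also show that 80 µM D-APV abolishes the effect in your window.

You can probe the early gap by giving separate slices 100 µM D-serine. If the gap closes, that points to underactivated co-agonist sites. Routine use could reverse the age difference in late recordings.

Finally, keep your existing data and publish the 3–5 and 5–7 hour results side by side. It is unresolved which better reflects an intact brain, and waiting could hide a real impairment.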